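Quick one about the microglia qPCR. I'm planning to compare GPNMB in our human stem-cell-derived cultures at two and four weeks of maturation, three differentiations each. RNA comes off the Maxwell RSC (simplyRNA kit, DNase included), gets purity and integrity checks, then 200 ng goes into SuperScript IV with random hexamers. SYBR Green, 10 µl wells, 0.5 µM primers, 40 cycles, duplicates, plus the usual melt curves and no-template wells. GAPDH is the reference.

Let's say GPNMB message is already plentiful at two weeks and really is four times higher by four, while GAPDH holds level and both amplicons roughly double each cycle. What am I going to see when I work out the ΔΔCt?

With doubling each cycle, four times as much GPNMB template crosses threshold two cycles earlier. GAPDH should come up at about the same Ct at both ages, and any small loading differences subtract out.

Carried-over genomic DNA could shrink that gap by adding signal to both time points, but it would have to rival the GPNMB cDNA in amount. Each cell has only two copies of the gene against plentiful message, and the DNase step removes most of that DNA, so it won't shift your Ct appreciably.

Average your duplicates, take GPNMB Ct minus GAPDH Ct for each sample, then subtract the two-week ΔCt from the four-week one. For illustration, a ΔCt of 4 at two weeks would become 2 at four weeks. Your three differentiations will scatter a little, but you should see a ΔΔCt of about −2, which gives 2^(−ΔΔCt) ≈ 4, a fourfold rise by four weeks.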